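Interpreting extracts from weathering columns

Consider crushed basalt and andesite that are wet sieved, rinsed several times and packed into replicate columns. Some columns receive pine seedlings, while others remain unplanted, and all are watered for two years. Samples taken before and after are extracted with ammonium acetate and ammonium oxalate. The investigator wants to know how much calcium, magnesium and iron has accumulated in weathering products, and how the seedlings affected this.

Most people would first subtract the unreacted rock's yield. Yet fresh rock, especially basalt, can yield more than weathered rock even after thorough washing, probably because crushing creates reactive surfaces that leaching later removes. The difference equals secondary gain minus lost initial extractability, and it can be negative while products are forming. Instead, present initial and final amounts together as acetate-extractable and oxalate-extractable pools. For each rock, subtract the mean of the equally leached unplanted columns from the planted mean. This estimates the seedlings' relative effect. Absolute secondary formation remains unresolved without independent evidence.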